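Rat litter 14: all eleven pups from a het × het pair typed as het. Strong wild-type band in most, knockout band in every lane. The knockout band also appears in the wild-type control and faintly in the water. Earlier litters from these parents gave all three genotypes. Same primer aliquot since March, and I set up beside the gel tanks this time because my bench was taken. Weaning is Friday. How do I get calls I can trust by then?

This is almost certainly knockout amplicon carried over from the gel area, so discard all eleven calls and retype from fresh tissue. That takes about a day.

- Take new ear punches with clean tools, marking each pup, since the existing DNA may be contaminated too.
- Replace the primer aliquot, water, master mix and lysis reagents. Dilute primers from clean stock, and order more today as insurance.
- Work away from the gels, with filter tips, a fresh coat and pipettes that have never handled PCR product. Treat the bench and racks with 10% bleach for ten minutes, then rinse.
- Include two waters, an extraction blank, fresh wild-type DNA, a known het and a knockout if available. Keep your usual cycle number.

Trust the run if the blanks are empty, the wild type has no knockout band and the het shows both. Test the new reagents on water alone while the tissue lyses, to catch trouble early.

If the band persists, set up in another lab with their reagents, or use a primer outside the old amplicon so carryover cannot amplify. A spare punch from each pup lets you fall back on a commercial service. Either way, you can wean on Friday by sex and ear mark, keeping everyone until the calls are sound.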